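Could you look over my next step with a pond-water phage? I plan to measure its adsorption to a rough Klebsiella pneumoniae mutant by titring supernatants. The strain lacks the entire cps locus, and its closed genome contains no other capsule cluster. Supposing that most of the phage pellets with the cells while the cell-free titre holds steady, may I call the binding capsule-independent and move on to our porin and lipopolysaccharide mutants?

Yes, you may. That inference becomes risky when a single gene is deleted and colony appearance is the only evidence that the capsule has gone. Some such mutants, including ΔwcaJ in strain K7, keep high-molecular-weight polysaccharide and still adsorb phage. Labs differ in what they find, so people using single-gene mutants need to check their own.

Your strain has lost the whole locus and has no second cluster to supply a capsule. Whatever holds the phage, it is something else, and further capsule mutants or polysaccharide gels would not change that conclusion.

Run your usual assay on independent cultures, with the cell-free tube alongside, and sample the parent before it releases progeny. Divide each supernatant titre by the cell-free titre and subtract the result from one to obtain the fraction bound.

If the outcome is as you suppose, report capsule-independent adsorption and give the genotype as your justification. Then test the porin and lipopolysaccharide mutants, ideally in the same cps deletion background, and complement any mutation that abolishes binding.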